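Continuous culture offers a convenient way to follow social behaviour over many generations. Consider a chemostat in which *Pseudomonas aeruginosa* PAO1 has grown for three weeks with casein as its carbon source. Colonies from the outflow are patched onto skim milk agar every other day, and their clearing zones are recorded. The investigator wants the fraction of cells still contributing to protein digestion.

Clearing zones overstate that fraction. They mainly reflect LasB protease, whereas casein growth also requires a secreted, RpoS-dependent aminopeptidase. Mutants lacking RpoS clear milk normally while exploiting their neighbours' aminopeptidase, and may reach a quarter of the population.

Patch every isolate, including those with halos, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and, as sole nitrogen source, 0.5% N-acetyl-L-glutamate. Include wild-type and rpoS controls. Absent or marginal growth after 24 hours at 37°C marks a provisional cheater. Evidence for this proxy is limited, so verify both growers and non-growers by sequencing and casein competition.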